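Susceptibility testing is meant to identify antifungals worth pursuing. Yet an inhibitor of fatty acid synthesis can seem useless against Cryptococcus in air and stop its growth at tissue carbon dioxide levels, possibly because the gas remodels its membrane.

Likewise, an extract that amplifies hormone signals can leave pigment genes unchanged in cells grown without their hormone-supplying neighbours. Both tests omit something that the treatment needs in order to matter.

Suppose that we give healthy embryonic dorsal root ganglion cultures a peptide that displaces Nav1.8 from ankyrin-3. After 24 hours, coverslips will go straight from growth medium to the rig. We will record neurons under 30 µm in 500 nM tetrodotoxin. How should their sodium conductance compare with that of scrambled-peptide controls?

Here too the cells are tested undisturbed, and a dependence that arises only under stimulation will go unseen.

| Case | Test condition | Missing input |
|---|---|---|
| Fungus | Air | Carbon dioxide |
| Pigment cells | Grown alone | Hormone |
| Neurons | Rest | Sensitization |

Expect no reduction, even from a good peptide. Breaking this interaction lowers conductance in sensitized or injured neurons, probably because ankyrin keeps newly delivered channels at the surface.

After the peptide pretreatment, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C, and record immediately. Unlike the hormone, which is dosed to do nothing alone, this stimulus should visibly raise control conductance, so keep some unstimulated coverslips to confirm that it does. An active peptide should then leave tetrodotoxin-resistant conductance roughly 40% below stimulated scramble, though a smaller clear reduction also counts.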